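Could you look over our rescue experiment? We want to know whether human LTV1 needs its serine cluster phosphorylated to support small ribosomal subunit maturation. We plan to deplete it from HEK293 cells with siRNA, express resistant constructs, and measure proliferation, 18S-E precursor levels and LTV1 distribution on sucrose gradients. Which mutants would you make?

Most people would start by changing every serine in the cluster to alanine and reading normal rescue as proof that phosphorylation is unnecessary. However, complete replacement can hide defects that partial replacement exposes, as it does in yeast Ltv1. The human protein is untested in this respect, so count normal rescue by the full mutant as inconclusive.

1. Build several partial alanine mutants together with the full one. This matters most. Use an alignment to choose the serines closest to yeast S336, S339 and S342, then add the remaining serines as a second subset and an overlapping group as a third, since combinations can differ in effect.
2. Compare them at similar expression with wild-type rescue and depleted cells carrying empty vector.
3. Keep all three readouts, looking for slower proliferation, precursor accumulation and LTV1 retention in 40S fractions.
4. Make a glutamate version of the most defective subset as an imperfect phosphomimetic.

Put the three partial constructs in your first order, and base your verdict on all the rescues together.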